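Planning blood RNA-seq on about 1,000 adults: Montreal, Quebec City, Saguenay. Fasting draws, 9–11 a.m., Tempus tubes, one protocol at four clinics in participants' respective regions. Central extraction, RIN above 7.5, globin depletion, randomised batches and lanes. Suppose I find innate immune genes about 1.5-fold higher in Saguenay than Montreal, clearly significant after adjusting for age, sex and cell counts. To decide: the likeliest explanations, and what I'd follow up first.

My first thought is that clinic and region coincide, so I have to ask whether handling could produce this. Innate immune genes do change when living blood cells wait in a tube. But Tempus tubes were designed for human whole blood and lyse cells on mixing, which stops transcription at the draw. They rely on correct filling and prompt shaking, and nothing about these donors undermines that. A clinic would need to mishandle a large share of its tubes to create a coherent 1.5-fold shift. With one protocol, fixed fasting hours, good RNA integrity and randomised central processing, I think that is unlikely, though I'd glance at storage times and quality metrics by clinic.

I also wonder what the cell adjustment assumes. Routine counts treat each cell class as uniform, so immature neutrophils or different monocyte subsets could still contribute. That would be a real difference in the blood, although it would change my interpretation from regulation within cells to composition.

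Then there is timing. If Saguenay was sampled mostly in winter or during a respiratory virus wave, a shift this large is plausible. Nothing given says that happened, and the dates will show it quickly.

I would read the result as a real biological difference, most likely from environment or lifestyle, such as air pollution, smoking, adiposity or recent infection. Saguenay's founder ancestry is a candidate, but modest allele frequency differences are more likely to shift individual genes than a whole immune programme by 1.5-fold. After checking collection dates and existing health covariates, my first substantive follow-up would be to genotype participants and compare people of Saguenay ancestry living in Montreal with those who stayed, and the reverse. If expression follows residence, as I expect, I'd move on to individual exposure estimates. If it follows ancestry, I'd map regulatory variants.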